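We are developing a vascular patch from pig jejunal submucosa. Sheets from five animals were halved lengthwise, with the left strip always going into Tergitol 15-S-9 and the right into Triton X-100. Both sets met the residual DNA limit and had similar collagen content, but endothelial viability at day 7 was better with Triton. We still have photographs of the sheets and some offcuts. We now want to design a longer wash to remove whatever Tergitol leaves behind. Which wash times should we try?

A longer wash presumes that Tergitol caused the deficit, so first work out what your comparison measures.

Pig jejunal submucosa has a smooth region and a wrinkled region lying side by side, and a lengthwise cut can separate them. Suppose Tergitol received the wrinkled one. Let B be viability on smooth tissue with Triton, R the drop from smooth to wrinkled under Triton, and D the advantage of Tergitol within wrinkled tissue. Then:

Triton strip = B

Tergitol strip = B − R + D

Observed difference = D − R

R can be several tens of percentage points by day 7, enough to make the difference negative even when Tergitol is better. More pigs cut the same way only estimate D − R more precisely. Matching DNA and collagen offer no reassurance, because the regions can match on both. Your data therefore cannot rank the detergents, even provisionally.

R cancels when both detergents meet the same region, which gives the procedure:

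1. Inspect the photographs and offcuts to see what each detergent received.
2. On new tissue, remove the serosa, identify both regions by appearance and photograph them.
3. Cut along their boundary. Record thickness and native DNA to support the labels, expecting wrinkled tissue to be thicker.
4. Randomly divide each region of each pig between the detergents.
5. Follow seeded cells for at least seven days, since early rankings can reverse.
6. Calculate d = Tergitol − Triton for each pig within each region.
7. Report each region's mean d ± t × s/√n, where s is the standard deviation of the differences and n counts pigs. For five pigs, t is 2.78 for a 95% interval. Pool regions only if their differences agree.
8. Check that the ranking holds across pigs and agrees with cell spreading.

Evidence for the size of R is limited, so measure your own as smooth minus wrinkled under one detergent, and do not correct the old data with a borrowed value. Pursue wash times only if Tergitol still loses within a region.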